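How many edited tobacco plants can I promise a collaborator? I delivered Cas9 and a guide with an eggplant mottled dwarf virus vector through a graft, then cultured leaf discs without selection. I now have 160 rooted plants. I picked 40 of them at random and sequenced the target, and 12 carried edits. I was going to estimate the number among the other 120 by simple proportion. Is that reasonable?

Yes, use simple proportion. You would need to roughly halve an editing frequency measured in the infected source leaves, because regeneration apparently favors uninfected cells. Your sample came from rooted plants, so any such loss has already happened and is included in your count.

The estimate is 12 ÷ 40 × 120 = 36 more edited plants, alongside the 12 confirmed. Sampling uncertainty is considerable, so promise nearer 20 additional plants until you have screened them. Genotype each one before sending it, and check its virus status separately.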